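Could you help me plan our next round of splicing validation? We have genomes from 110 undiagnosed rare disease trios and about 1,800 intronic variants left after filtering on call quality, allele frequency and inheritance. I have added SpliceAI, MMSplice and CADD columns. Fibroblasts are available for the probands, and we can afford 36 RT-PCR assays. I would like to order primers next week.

The usual first move is to take the best SpliceAI scores, loosening the cutoff until the plate is full. That leaves out branchpoint variants that score little or nothing, and your other two columns undercall them too. I would add this parallel selection.

1. Feed all 1,800 into BPHunter, whatever their scores. Alternatively, overlap them with pooled experimental and predicted branchpoints lying 3–100 nucleotides before acceptors. A consensus search at 15–40 nucleotides is an unvalidated last resort.

2. Retain substitutions and deletions reaching the branchpoint, −1 or −2 in the gene's orientation, using each deletion's full interval. Set the BPHunter minimum to 3 out of 10.

3. Give priority to loss of the entire motif and to changes at the branchpoint or −2. Lone branchpoints come first, followed by the two closest to the acceptor in introns with no more than three. Reward full or relaxed consensus matches, agreement between sources and low population variation. Mark down pyrimidine exchanges at −2 slightly, and never penalize weak conservation.

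4. Build a separate list of variants introducing an acceptor dinucleotide between the branchpoint and the existing acceptor. Include weak sites, which can still derail splicing.

5. Guarantee both lists a share of your 36 assays, sized by segregation and clinical match. Do not reorder the final sheet by SpliceAI, or these candidates will sink out of reach.

Before ordering, spike published variants of both types into your input and make sure they come through. Choose some that were not used to develop BPHunter, since its apparent sensitivity is probably flattering. Its benefit over a permissive cutoff has not been quantified.

Use flanking primers for skipped exons and add intronic primers, since long retained stretches may fail to amplify. Be prepared for most assays to be negative, and treat a positive as only part of the case for pathogenicity. This plan handles insertions poorly and omits distal and newly formed branchpoints. Keep your general predictors for pseudoexons and other defects.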